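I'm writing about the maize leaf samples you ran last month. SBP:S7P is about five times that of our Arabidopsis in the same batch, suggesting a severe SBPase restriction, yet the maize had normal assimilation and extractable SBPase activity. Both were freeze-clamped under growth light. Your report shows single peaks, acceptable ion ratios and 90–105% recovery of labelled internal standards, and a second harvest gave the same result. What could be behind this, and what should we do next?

Most likely, much of the maize SBP signal comes from outside the Calvin cycle. In maize, most of it can stay unlabelled in 13CO2, enough to explain a fivefold difference. Whether it's an inactive pool or an indistinguishable compound is unresolved, but either would pass our QC and recur in a second harvest.

I'd take these steps in order.

1. Compare the absolute pools and growth irradiances, and reanalyse without SBP. Low S7P with ordinary SBP and RuBP suggests a different balance, plausible at the bundle sheath's high CO2.

2. Feed both species ambient-level 13CO2 at growth light and temperature, freeze-clamping from ten seconds to sixty minutes, with unlabelled controls. Have us measure all isotopologues, correcting for natural abundance. Persistently unlabelled SBP beside well-labelled S7P, its product, indicates signal from outside the cycle.

3. Multiply each pool by its labelled fraction at the plateau (1 minus the M+0 fraction) and report raw and corrected ratios. This assumes the active pool turns over completely and the rest stays unlabelled.

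4. To look for a coeluting compound, have us rerun retained extracts with a different separation, ideally with accurate mass, and requantify if SBP falls. An unchanged peak could still be inactive. Include darkened maize, where active SBP should drop substantially.

5. If the corrected ratio stays high, sample at two or three irradiances alongside gas exchange. Extractable activity can miss incomplete activation in the leaf. Active SBP rising while RuBP falls and assimilation levels off would justify checking SBPase redox state.

Meanwhile, report the ratio as unvalidated, without calling SBPase limiting.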